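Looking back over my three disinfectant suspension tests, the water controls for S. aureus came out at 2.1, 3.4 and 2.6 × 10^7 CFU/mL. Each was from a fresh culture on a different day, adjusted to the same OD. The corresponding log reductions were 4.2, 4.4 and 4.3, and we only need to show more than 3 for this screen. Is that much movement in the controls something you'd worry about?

No, that is normal variation for fresh cultures adjusted by OD on different days. Your controls are 7.32, 7.53 and 7.41 in log terms, a spread of only 0.21 log, which ordinary counting error and the tendency of S. aureus to clump can easily explain.

Your reductions also agree within 0.2 log, and even the lowest clears your threshold by 1.2 logs. Calculating each against its own day's water control already accounts for the different starting counts.

I'd report the three values with their mean of 4.3 logs (SD 0.1), record the screen as a pass and move on.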